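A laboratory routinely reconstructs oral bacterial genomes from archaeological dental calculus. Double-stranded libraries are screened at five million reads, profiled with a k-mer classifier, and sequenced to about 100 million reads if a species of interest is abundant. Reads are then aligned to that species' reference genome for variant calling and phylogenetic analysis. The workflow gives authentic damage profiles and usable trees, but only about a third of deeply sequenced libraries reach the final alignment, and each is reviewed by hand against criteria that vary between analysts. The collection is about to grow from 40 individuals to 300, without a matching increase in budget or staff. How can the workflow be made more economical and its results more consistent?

Move the alignment to the screening stage, and sequence deeply only when it predicts a usable genome. Classifier abundance says little about library complexity or whether reads belong to a close relative, and the existing five million reads can test both.

Map each screen competitively against the target and its oral relatives. Record unique depth, duplication, edit distances, damage, and observed breadth against that expected for the depth. Breadth well below expectation suggests reads piling onto conserved regions from other species.

Include unnamed relatives, which can pass for the target with good coverage and authentic damage, as Candidatus Tannerella abscondita does for T. forsythia. To find them, assemble and bin each existing deep library, then cluster good bins with published genomes from the genus at 95% average nucleotide identity. Map against one representative per cluster, and keep each species' SNP alignment separate.

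Then project yield with preseq and buy only the reads each library needs. A screen giving 1x needs roughly 50-75 million reads for 10x, whereas one giving 0.1x will fall short even at 100 million. Sequence borderline libraries in stages, and reserve capture for valuable, complex libraries with little target DNA.

Calibrate the thresholds on the 40 existing individuals, checking which screening metrics separated successes from failures. Fix the final criteria too, starting from perhaps 10x depth, 70% of the reference callable, and a mixed-site limit set per species. Strain mixtures are hard to see at screening depth, so some late failures will remain.

Run everything in a versioned pipeline such as nf-core/eager, with a script assigning pass, fail or review, so analysts see only borderline cases. Deeply sequencing a few rejects in the first batch will show whether the gate is too strict.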